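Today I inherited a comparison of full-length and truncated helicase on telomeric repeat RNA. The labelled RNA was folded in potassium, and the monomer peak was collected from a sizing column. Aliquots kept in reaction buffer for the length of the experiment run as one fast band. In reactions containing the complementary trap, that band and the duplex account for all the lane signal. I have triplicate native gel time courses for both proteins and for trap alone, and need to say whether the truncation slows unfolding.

Can I trust duplex as my readout? I couldn't if the sample contained quadruplexes made from several strands, because either protein might turn those into product and leave the intramolecular fold alone. But this RNA was isolated as a monomer, it stays that way in reaction buffer, and no other species turns up during the reactions. The product has just one possible source, so I'll do the ordinary analysis.

For each lane I'll take background-corrected intensities for duplex, D, and folded monomer, M, and calculate D/(D + M). That denominator already covers the whole lane. I'll plot both proteins beside the trap-only curve, then fit each replicate with a rising exponential, provided that shape describes the points.

The comparison will use the apparent rate constants and their uncertainty across replicates, with plateaus listed too, since a slower reaction and a less complete one mean different things. If the truncated protein is reproducibly slower at the same concentration, I can report slower unfolding of the intramolecular quadruplex, as measured by capture.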